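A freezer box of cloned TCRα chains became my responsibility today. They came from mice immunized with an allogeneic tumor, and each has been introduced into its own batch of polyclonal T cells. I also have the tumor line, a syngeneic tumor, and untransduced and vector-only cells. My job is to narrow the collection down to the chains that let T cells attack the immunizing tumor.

The usual move is to keep whatever proliferates against the tumor, but that could cost me about half the real killers. Killing can occur without detectable division, perhaps because tumor cells offer little costimulation.

So I need a second stimulator: splenocytes sharing the tumor's MHC haplotype. I will give 100,000 responders either 300,000 splenocytes or 50,000 tumor cells, both mitomycin-treated and washed, and read triplicates at 72 hours, then repeat. Within each assay, a pass means significantly exceeding the chain's own backgrounds, alone and with syngeneic stimulators, and both control populations' allogeneic responses, by ANOVA with Tukey's correction.

One pass in either assay is enough. Demanding two would lose killers again, and some chains may respond only to tumor.

Killing gets the last word, since spleen cells may show antigens the tumor lacks. After 24 hours at 2:1 with untreated fluorescent targets, I want a propidium iodide-positive fraction significantly above controls, with the syngeneic tumor spared. My estimate of the loss rests on little evidence, so I will test some double negatives too and tabulate killing against both screens.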